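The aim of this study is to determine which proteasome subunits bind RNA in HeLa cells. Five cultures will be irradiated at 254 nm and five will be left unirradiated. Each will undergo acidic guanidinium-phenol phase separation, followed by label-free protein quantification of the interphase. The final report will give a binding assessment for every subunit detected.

The obvious criterion, enrichment over unirradiated cultures, will only nominate candidates, since UV also enriches some protein bearing no detectable RNA. Complexes will be purified by lithium chloride precipitation to reduce free protein. Equal aliquots, incubated with or without RNase, will be immunoblotted alongside input and unirradiated material. Attached RNA retards migration, so a subunit will qualify if digestion clearly intensifies its normal-mass band exclusively after irradiation. Because this test can overlook real binders, all other candidates will be listed as unproven and referred for independent testing in cells.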